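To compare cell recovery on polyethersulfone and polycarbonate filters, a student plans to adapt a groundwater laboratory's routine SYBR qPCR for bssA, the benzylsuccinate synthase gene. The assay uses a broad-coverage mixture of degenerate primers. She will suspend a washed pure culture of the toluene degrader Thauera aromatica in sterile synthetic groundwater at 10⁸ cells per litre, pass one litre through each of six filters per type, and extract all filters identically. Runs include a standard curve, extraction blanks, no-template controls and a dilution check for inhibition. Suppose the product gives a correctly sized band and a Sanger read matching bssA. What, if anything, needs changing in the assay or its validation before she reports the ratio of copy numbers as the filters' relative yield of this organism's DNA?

The degenerate primers invite the first concern. Only part of the mixture will match the Thauera sequence well, so amplification may be less efficient than for the standard, biasing absolute copy numbers. In groundwater communities, such bias could also distort comparisons between samples containing different bssA variants. Here, however, every filter receives the same organism. A constant proportional bias cancels in the ratio, as does the number of gene copies per cell. A difference in slope between standard and sample would not cancel exactly, but the planned dilution check would expose a substantial one.

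SYBR also reports primer dimers and off-target products, which a matching Sanger read does not wholly exclude. These matter chiefly when the target is scarce or buried in other DNA. Each filter receives 10⁸ cells, so even 1% recovery into an illustrative 100 µL would give about 10⁴ copies per microlitre. With that much target, a pure culture, a correctly sized band and no-template controls to reveal dimers, there is little room for artefacts to drive the comparison.

The polymers might carry different amounts of inhibitor into the extracts, which would bias the ratio, but this is what the dilution check tests. Contaminating bssA is addressed by the sterile medium and extraction blanks, while washing the culture limits free DNA.

Finally, the membranes may differ in cell retention, ease of lysis and DNA binding, and the assay cannot separate these. That would matter for a claim about cell capture alone. Her stated quantity is relative yield of this organism's DNA, which properly includes all three, and six filters per type will provide an estimate of its uncertainty.

Nothing in the assay or its validation needs changing. She should proceed as planned and report the ratio as the filters' relative DNA yield.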